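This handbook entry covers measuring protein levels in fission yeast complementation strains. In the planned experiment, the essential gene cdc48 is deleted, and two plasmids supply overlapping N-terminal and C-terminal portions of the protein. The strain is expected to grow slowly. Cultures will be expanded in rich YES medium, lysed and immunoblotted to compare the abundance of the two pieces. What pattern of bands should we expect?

1. Select for both plasmids on every plate and in every culture, replacing YES with suitable minimal medium even for the last expansion. Survival requires only Cdc48 function, which an intact copy would also provide.

2. Expect two fragment bands, but look for a third at full length. In budding yeast living on overlapping halves of Tim44, intact protein can return after a single nonselective night. For fission yeast Cdc48, this is a risk to check.

3. Run each lysate beside a full-length control, with antibodies that detect both pieces and the whole protein. This reveals intact protein whatever its origin, and it is needed because selection may not be sufficient.

4. Before adopting a routine, divide several verified colonies between minimal media with and without selection. Blot after one night and a few passages. A full-length band consistently confined to unselected cultures supports the precaution, while one in both media shows that selection is not enough.

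5. Discard lysates containing intact protein, since they no longer represent cells living on fragments alone. Quantify the two pieces in the remaining samples.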